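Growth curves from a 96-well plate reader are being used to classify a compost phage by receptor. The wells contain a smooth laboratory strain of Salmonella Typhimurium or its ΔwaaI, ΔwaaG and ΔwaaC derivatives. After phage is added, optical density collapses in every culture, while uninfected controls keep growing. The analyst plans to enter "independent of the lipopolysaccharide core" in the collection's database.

**1. Does lysis of every culture justify that entry?**

No. Each truncation also removes O-antigen, which can expose a protein receptor that is inaccessible on the parent. Mutants could lyse through that route even if infecting the parent requires a core sugar. How commonly this happens is unknown, so it needs testing.

**2. Which strains and measurements should be added?**

Above all, add ΔwaaB, which loses a branch galactose but keeps O-antigen, together with its complemented derivative. Verify a normal ladder by silver staining. Add ΔwaaL as the rough, complete-core reference for truncations.

Titre the phage on each strain, and measure adsorption even where cultures lysed, since lysis can conceal weak attachment. Begin at 0.01 phage per cell for 20 minutes and calculate 1 − (supernatant titre / cell-free control titre).

**3. What would change the entry?**

Resistance in smooth ΔwaaB, reversed by complementation, would show that normal infection needs the branch galactose. Continued sensitivity would clear that sugar alone, leaving main-chain requirements in smooth cells unknown.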